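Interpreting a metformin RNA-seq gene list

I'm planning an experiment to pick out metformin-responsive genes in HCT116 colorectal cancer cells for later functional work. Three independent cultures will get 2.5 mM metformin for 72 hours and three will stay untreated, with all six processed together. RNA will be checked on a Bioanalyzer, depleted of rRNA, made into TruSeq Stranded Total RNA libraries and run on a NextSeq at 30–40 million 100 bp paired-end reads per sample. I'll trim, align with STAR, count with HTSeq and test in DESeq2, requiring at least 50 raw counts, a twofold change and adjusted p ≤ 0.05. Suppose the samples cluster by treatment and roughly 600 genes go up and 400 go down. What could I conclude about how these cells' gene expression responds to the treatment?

For library preparation, sequencing or counting to create this list, their errors would have to differ consistently between treated and untreated cultures. Biases from transcript length, GC content and mappability affect a given gene much the same way in all six samples, and because you process them together, those biases largely cancel in the fold change. Random counting noise is roughly 14% at 50 reads and smaller for most genes at your depth, well below a twofold difference. DESeq2 also incorporates the variation among your independent cultures. A few borderline genes may be false positives, but measurement error would not plausibly give a thousand changes with samples clustering by treatment. Remeasuring by qPCR should give the same direction, and a similar size, for the great majority.

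You could conclude that 72 hours of 2.5 mM metformin substantially and reproducibly changes gene expression in HCT116 cells, with roughly 600 genes rising and 400 falling by an estimated twofold or more at a nominal 5% false discovery rate. This is the overall response at that dose and time, including both direct and downstream effects. The list is a sound basis for your functional work. Rank the genes by shrunken fold change, expression level and consistency across replicates, run pathway enrichment against the genes expressed in these cells, and take the strongest candidates forward.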